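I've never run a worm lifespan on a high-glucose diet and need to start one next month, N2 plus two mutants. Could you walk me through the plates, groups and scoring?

Pour NGM with and without 2% D-glucose (111 mM), adding filtered sugar after autoclaving, and seed with OP50. Run all three strains on both diets at 20°C, with about 100 synchronized L4s per group across four plates. Add equimolar sorbitol plates if you need an osmotic control.

Call L4 day zero. Transfer daily during egg laying, then every two or three days. Using 50 µM FUdR saves picking but can alter mutant lifespans.

Score blind every other day, counting worms as dead when gentle prodding gets no response. Censor those that bag, rupture or crawl off. Compare Kaplan-Meier curves by log-rank test across three independent runs.

Expect N2 to average 18 to 20 days, and less on glucose. Start growing strains now so they have three unstarved generations.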